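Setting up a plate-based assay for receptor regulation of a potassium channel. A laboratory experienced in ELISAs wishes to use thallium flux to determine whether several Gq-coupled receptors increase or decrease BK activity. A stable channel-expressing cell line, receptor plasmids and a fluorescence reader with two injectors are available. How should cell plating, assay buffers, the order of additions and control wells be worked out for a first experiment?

Use the first injector for agonist and the second for a thallium and potassium stimulus. Begin by finding a stimulus that gives about 30 to 50% of the maximal paxilline-sensitive flux, so that both increases and decreases are visible. Unlike an ELISA, the readout is a rate measured over seconds.

Transfect each receptor separately, alongside empty vector. The next day, seed about 40,000 to 50,000 cells per well (for HEK293) in coated, black, clear-bottomed 96-well plates, and assay the following day. Load a kit dye such as FluxOR for an hour at room temperature, then replace it gently with 80 µL of HEPES-buffered assay saline containing calcium. Avoid the plate washer, which can strip cells. Prepare the stimulus in chloride-free buffer because thallium chloride precipitates. Thallium is highly toxic, so collect all waste, including injector rinses.

On the first plate, cross final thallium ion concentrations of 0.5, 1 and 2 mM with 0, 5, 10, 20 and 40 mM added potassium, with and without 10 µM paxilline preincubated for 15 minutes. Remember that their sulfates supply two cations each. If flux is weak, increase potassium or add a little BK opener, such as NS11021.

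For the receptor plate, read from below at about 490 nm excitation and 525 nm emission. Record ten seconds of baseline, inject 20 µL of fivefold agonist, wait, then inject 25 µL of fivefold stimulus and read every second for a minute. Compare waits of 15 seconds and five minutes, since calcium release may activate BK before slower inhibition appears. Inject slowly and keep timing identical between replicates.

Run triplicates of vehicle and agonist, each with and without paxilline, for every receptor and empty vector. Include 1 µM ionomycin as an activation control. Divide by baseline fluorescence, fit the first 10 to 15 seconds of the rise, and subtract the matching paxilline slope. Check inactive receptors with a calcium dye, and confirm hits by patch clamp, because changes in membrane potential also alter flux.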